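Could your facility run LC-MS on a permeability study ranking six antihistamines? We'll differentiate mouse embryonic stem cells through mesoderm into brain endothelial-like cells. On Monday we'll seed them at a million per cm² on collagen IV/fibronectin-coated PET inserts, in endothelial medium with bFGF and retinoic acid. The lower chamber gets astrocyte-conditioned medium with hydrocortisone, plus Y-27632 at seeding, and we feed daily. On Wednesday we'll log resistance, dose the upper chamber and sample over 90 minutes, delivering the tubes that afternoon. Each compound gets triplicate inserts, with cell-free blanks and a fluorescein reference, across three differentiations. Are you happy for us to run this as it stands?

The analytical side looks routine, since antihistamines generally ionise well and your blanks will reveal losses to plastic or restriction by the filter. Triplicates across three differentiations are enough for a ranking, and Y-27632 given only at seeding should be largely gone after the feeds.

What gives me pause is dosing on Wednesday. Dense seeding on collagen IV and fibronectin, retinoic acid and a tight barrier two days later is a recipe from human pluripotent cells. Their very high resistance appears to owe a good deal to an epithelial character those cultures acquire. Mouse embryonic stem cells start from a different pluripotent state and develop on a different schedule, and cultured endothelium is usually much leakier. Your cells could therefore be confluent and express the right markers without sealing.

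Would the supplements rescue that? Hydrocortisone and astrocyte factors do tighten brain endothelium, but I wouldn't count on them to create a barrier in immature cells. With a leaky layer, six similarly sized drugs would pass between the cells at similar rates, compressing the differences you want to rank. Resistance and fluorescein would expose this, but as scheduled you would dose regardless, and all three differentiations could share the fault.

So I wouldn't run it as it stands. I think an inadequate barrier is more likely than not, unless you have already measured one with this line. Use Monday's seeding as a pilot without antihistamines, following blank-subtracted resistance daily for about five days and measuring fluorescein on sister inserts. Book the LC-MS once you find a reproducible window with fluorescein permeability around one millionth of a centimetre per second or lower. If resistance stays at a few tens of ohm square centimetres, the model needs work before it can rank these drugs.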